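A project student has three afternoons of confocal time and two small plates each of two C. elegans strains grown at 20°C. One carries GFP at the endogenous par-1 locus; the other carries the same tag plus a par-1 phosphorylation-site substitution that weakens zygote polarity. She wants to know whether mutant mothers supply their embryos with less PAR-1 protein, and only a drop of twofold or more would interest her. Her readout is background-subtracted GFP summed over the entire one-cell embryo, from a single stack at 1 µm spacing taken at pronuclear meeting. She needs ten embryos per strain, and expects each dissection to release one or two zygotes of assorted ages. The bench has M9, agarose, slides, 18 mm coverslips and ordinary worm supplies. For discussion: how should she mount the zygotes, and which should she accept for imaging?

The usual mount is an agarose pad under a coverslip, so I would first ask whether its slight compression could distort her measurement. Flattening changes shape and depth-dependent signal loss, but she is summing the whole embryo and treating both strains alike, so it is unlikely to create or conceal a twofold drop. Redistribution of PAR-1 between cortex and cytoplasm should also largely cancel in that sum. Neither calls for spacers or a hanging drop.

Age matters more. With only one or two zygotes per dissection, she will be tempted to keep the very youngest and wait. Embryos still in meiosis have not finished building their eggshell and permeability barrier, so M9 and coverslip pressure risk damaging or arresting them. Once both pronuclei are visible, they normally tolerate this mount well. Rescuing younger ones would call for an osmotically matched medium that she lacks. Insisting on embryos found exactly at meeting would waste most dissections, though, while taking earlier pronuclear stages costs only minutes of waiting. She needs about seven usable embryos per afternoon, which looks feasible if she cuts several adults per slide.

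The mutation also affects what looks acceptable. Weak polarity may reduce pseudocleavage or move the meeting point toward the centre, so demanding a textbook appearance could exclude the most affected mutants. Meeting itself should remain recognizable.

I am fairly confident that the ordinary mount will do. She should cut about five gravid adults in a drop of M9 on a coverslip and lower it gently onto a 2% agarose pad. She should accept intact zygotes with two visible pronuclei that are still apart or just meeting, follow them in transmitted light, and take the full stack at contact, skipping any found still in meiosis or already past meeting. She should make that choice without regard to GFP brightness or how polarized the embryo looks.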